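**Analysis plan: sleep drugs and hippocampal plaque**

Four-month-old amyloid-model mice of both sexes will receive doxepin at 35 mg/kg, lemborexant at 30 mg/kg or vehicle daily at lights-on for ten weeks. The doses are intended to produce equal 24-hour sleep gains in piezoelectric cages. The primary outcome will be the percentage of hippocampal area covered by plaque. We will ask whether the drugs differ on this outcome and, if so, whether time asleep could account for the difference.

**Origin of the sleep data.** Piezo totals are produced by a classifier that infers sleep from movement and breathing. Equal totals imply equal sleep only if its errors are equal across treatments. With this regimen in amyloid-model mice, it overstates sleep more under doxepin than under lemborexant, especially in the dark phase, although doxepin does add real sleep at some hours. Quiet wakefulness may be miscounted, and treatment order or recording conditions may contribute. Any claim about duration will therefore rest on EEG/EMG.

**Recording.** We will implant a subset and allow 5 days of recovery. Each animal will receive vehicle and both drugs at the study doses, at lights-on, for 3 days per treatment. Order will be balanced. Washouts will be 3 days, extended if needed to clear either drug. Piezo and EEG/EMG signals will be collected simultaneously.

**Scoring.** We will manually assign 10-second epochs to wake, NREM or REM, and summarize each state by hour and by light and dark phase.

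**Bias.** For every animal, treatment and phase, we will calculate:

Bias = piezo sleep − EEG sleep, where EEG sleep = NREM + REM.

**Deciding test.** We will estimate the mean within-animal difference in daily EEG sleep between the drugs, with its 95% confidence interval. Before scoring, we will fix a margin defining a substantial difference relative to the gain over vehicle. The entire interval must fall within that margin in both directions. A nonsignificant difference alone will not qualify.

**Contingencies.** If the drugs differ substantially, we will first try adjusting doses by EEG and repeat the check before long-term dosing. If the estimate is imprecise, we will add animals or declare the match unconfirmed.

**Interpretation.** Each drug's plaque effect against vehicle will be reported regardless, since piezo error does not affect it. We will reject duration as the explanation for a difference between drugs only if the match is confirmed. Otherwise, we will report "piezo-estimated sleep" and state that duration remains a possible cause.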